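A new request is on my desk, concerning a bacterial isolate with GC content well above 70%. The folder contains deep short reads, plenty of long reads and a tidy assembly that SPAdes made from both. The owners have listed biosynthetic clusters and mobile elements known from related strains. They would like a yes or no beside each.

A yes is fairly easy to defend. What would I need for a no? I'd have to know that the sequence had a fair chance of reaching the assembly. SPAdes lays out its graph from short reads and mostly uses long ones to untangle it, so whatever the short reads missed may never appear. At this GC, that could be a tenth of the genome or more, however tidy the contigs and even with a PCR-free library.

I shouldn't presume it happened. Hybrids can be nearly whole from 30% to 68% GC, experience differs among labs, and little is known above 70%. These data will have to tell me.

First, and above all, I need the long reads assembled on their own. I'll use Canu and rerun it on subsets, watching for length and contiguity to flatten. That might not happen until around 70×.

Second, I must ask about the chemistry. Older nanopore reads need short-read polishing, for which I'll use Pilon, or indels will hide some clusters and invent others. R10.4 at about 40× or better needs little help. Frameshifts outside uniquely mapped short-read coverage stay suspect.

Third, I'll align my assembly with theirs, disregard contaminants and doubled contig ends, and divide the length difference, mine minus theirs, by their length. Added regions that are normally covered by long reads but nearly bare of short reads would point to the library.

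Fourth, both versions get annotated, because mine could miss things too. I'll compare DNA sequences, since shifted frames disguise protein similarity, and mark split or contig-edge clusters before tallying.

Fifth, for each missing item, I'll map raw long reads onto a genome that has it. End-to-end coverage is a yes. An uncovered locus, preferably with reads connecting its two sides, supports a no.

Last comes the wording. I'll reserve "absent" for agreement between those reads and the long-read assembly. The owners will need a third category, "not detected in this assembly," with the method stated.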